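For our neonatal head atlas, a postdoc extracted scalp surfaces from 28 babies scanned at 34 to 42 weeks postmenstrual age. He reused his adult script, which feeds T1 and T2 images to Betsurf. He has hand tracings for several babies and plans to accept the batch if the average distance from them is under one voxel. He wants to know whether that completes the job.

It does not, because a subvoxel mean can conceal centimetre-sized misses. Including T2 can more than double neonatal 95th-percentile error, and term babies are affected too. He should rerun Betsurf without T2 and compare it with automatic T1 thresholding, which usually has much smaller worst errors. That means choosing the cutoff that maximises w0 × w1 × (m0 − m1)², with w each side's voxel fraction and m its mean intensity, filling in three planes and extracting the boundary. This ranking is not widely tested, so his own tracings should decide, with tail errors separating similar means.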